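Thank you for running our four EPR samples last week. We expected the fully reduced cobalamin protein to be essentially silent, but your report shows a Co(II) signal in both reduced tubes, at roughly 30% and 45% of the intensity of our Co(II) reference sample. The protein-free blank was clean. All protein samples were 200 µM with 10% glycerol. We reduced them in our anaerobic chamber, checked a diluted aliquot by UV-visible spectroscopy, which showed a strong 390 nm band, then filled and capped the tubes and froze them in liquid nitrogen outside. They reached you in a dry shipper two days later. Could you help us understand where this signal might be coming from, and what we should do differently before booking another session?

The likeliest source is oxygen entering between capping and freezing. Ordinary EPR caps seal poorly, cooling draws air in, and variable leakage would explain the difference between tubes. At 200 µM, your signals represent roughly 60 and 90 µM Co(II), assuming the reference is fully Co(II) and neither signal is saturated.

Incomplete reduction is the other good candidate. A strong 390 nm band can hide considerable Co(II), and a diluted aliquot may reduce further if the diluent contains reductant. If your buffer is Tris, it may also contribute, since it can speed Co(I) decay to Co(II) before freezing, even without oxygen. Oxidation in transit is unlikely if the shipper stayed cold.

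Before rebooking, I suggest the following:

1. Keep tubes, caps and glycerol in the chamber for at least two days.
2. Check the undiluted sample in a sealed 1 mm cuvette. If Co(II) remains near 475 nm, add more reductant or wait until the spectrum stops changing.
3. Recheck after your usual handling delay. Decay inside the chamber points to residual oxygen, exhausted reductant or the buffer, while a stable, fully reduced sample implicates the transfer. If it decays in Tris, compare phosphate at the same pH, since your protein may or may not be sensitive.
4. Freeze promptly inside the chamber using a prechilled metal block, or use valved tubes and freeze immediately outside.
5. Rehearse the transfer with lightly reduced methyl viologen, which loses its blue colour if air enters.

Next time, please send one tube frozen each way, plus a fresh Co(II) reference. If a small signal persists, we can quantify and subtract it.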